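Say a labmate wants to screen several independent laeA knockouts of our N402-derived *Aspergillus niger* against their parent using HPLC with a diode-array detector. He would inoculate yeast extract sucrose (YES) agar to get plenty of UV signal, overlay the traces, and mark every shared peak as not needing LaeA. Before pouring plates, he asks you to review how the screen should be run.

The overlay could mislead him, because these knockouts keep making compounds on YES that they largely or wholly lose on Czapek yeast autolysate (CYA) agar. That difference lies in the cultures, so neither a different detector nor more knockouts removes it. Strong signal does not ensure sensitivity to the deletion. He should make CYA the main medium, add YES and liquid nitrate minimal medium where possible, and compare replicated knockout-to-parent peak ratios within each. Have him report each medium separately and withhold “independent” unless a peak is unchanged on two contrasting media where the parent produces it.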